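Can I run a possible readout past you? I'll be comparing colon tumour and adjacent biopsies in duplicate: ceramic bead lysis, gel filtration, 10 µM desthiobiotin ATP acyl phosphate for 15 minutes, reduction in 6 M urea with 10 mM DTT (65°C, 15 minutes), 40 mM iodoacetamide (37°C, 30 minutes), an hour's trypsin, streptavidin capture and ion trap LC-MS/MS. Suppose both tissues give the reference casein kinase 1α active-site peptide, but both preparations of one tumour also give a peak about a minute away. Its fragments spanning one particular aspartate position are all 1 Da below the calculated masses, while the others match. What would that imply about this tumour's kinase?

A deficit confined to fragments spanning one aspartate places the change at that residue. Asparagine is 0.984 Da lighter than aspartate, requires only one base change, and could readily shift retention by a minute. The question is whether handling could produce the same signature.

Warm urea generates cyanate, but carbamylation adds 43 Da. Iodoacetamide adds 57 Da, including at unintended sites, oxidation during bead lysis typically adds 16 Da, and DTT reduces disulfides without altering aspartate. Heat can isomerise aspartate, shifting retention at unchanged mass, or dehydrate it, removing 18 Da. Deamidation adds 1 Da, which is the wrong direction. Gel filtration, trypsin and streptavidin offer no route to side-chain amidation. The acyl phosphate could conceivably activate a nearby carboxylate, which ammonia from urea might then convert to an amide. However, that intermediate would have to survive in water until denaturation, and the same chemistry should occur in the adjacent tissue and other tumours. It is a poor explanation for a peak found twice in just one tumour.

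Measurement is the other possible source. An ion trap can misassign a precursor isotope, but it can distinguish 1 Da in singly charged fragments. Neither isotope selection nor calibration error would produce a separate chromatographic peak with a mass step at one residue while the other fragments remain correct.

The likeliest reading is therefore a tumour-associated, probably somatic, aspartate-to-asparagine substitution in casein kinase 1α. The accompanying reference peptide could come from a remaining normal allele, unmutated tumour cells or stroma. Capture suggests that the variant still binds the ATP probe, but does not establish catalytic activity, which would probably be severely impaired if the residue is the catalytic aspartate. Peak ratios will not give an allele fraction, because labelling and ionisation may differ. Sequencing CSNK1A1 in the tumour and adjacent tissue would confirm the assignment.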